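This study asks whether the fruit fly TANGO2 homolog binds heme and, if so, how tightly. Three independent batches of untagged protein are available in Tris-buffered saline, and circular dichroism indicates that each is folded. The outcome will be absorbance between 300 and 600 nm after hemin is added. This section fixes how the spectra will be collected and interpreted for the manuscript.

The usual first choice would be an immediate titration. However, TANGO2-family Soret peaks can take over four hours to emerge with ferric hemin, while reductant can accelerate and enlarge them. Because fly-specific timing is uncertain, we will measure it first.

Mixtures containing 10 µM of each partner, with or without 5 mM fresh dithiothreitol, will be held in darkness at 20 °C and scanned hourly through six hours. We will subtract buffer-corrected hemin-only and protein-only spectra matched for age and reductant. The plateau near 412 nm will determine titration conditions. Any negative conclusion requires both completed time courses.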